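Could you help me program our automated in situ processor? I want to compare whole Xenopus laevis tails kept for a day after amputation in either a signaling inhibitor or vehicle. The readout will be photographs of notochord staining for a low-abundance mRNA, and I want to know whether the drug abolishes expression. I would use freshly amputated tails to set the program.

Set the program on one-day tails, because qualitative evidence shows that settings adequate for fresh cuts can miss scarce notochord transcripts after healing. Fix both treatment groups, then trim the tips off half of each. Load antisense and sense baskets, plus fresh cuts as a run control. Discount signal shared with sense. Where trimmed and untrimmed tails are both faint, try longer development before considering real loss. If both stain specifically, keep the program. If only trimmed tails do, trim every sample after fixation before comparing drug with vehicle.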